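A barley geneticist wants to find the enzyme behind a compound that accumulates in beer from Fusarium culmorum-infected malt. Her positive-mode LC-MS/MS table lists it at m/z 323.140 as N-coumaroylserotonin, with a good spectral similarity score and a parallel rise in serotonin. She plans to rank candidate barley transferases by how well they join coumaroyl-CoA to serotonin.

1. Why is the usual practice of choosing substrates from the annotation risky? Formula, spectral similarity and rising serotonin also fit a cinnamoyl isomer found in such beer, so she could pursue the wrong reaction.

2. What should she check first? She should read the beer feature's acyl ion and spike in coumaroylserotonin. Separate elution and m/z 131.050 in place of 147.044 exclude that identity.

3. How would that change her search? The loss, 323.140 − 131.050 = 192.090, puts the extra oxygen on the amine. She should consider cinnamoyl transfer, treating the amine's structure as unconfirmed.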